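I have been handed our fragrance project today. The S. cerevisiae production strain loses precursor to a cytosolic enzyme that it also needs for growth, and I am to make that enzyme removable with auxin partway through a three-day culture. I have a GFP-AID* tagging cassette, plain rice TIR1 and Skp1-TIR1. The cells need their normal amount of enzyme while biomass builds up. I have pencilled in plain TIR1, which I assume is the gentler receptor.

On reflection, I have that backwards. I assumed that tethering Skp1 would strengthen degradation, as it does in fission yeast. In budding yeast it can weaken it. Plain TIR1 acts faster but can remove around a third of a target without any auxin, whereas the fusion leaves the baseline nearly intact. Waiting about three hours costs me little in a three-day run, so the fusion is my starting choice.

The evidence comes from a few GFP reporters and the mechanism is unknown, so I need to check my own enzyme. I will express each receptor from the same medium-strength promoter and keep an identically tagged strain with no receptor. From background-subtracted fluorescence without auxin, I will calculate leak = 1 − F(receptor)/F(no receptor). Then I will give all three strains 1 mM NAA in early log phase, follow F(t)/F(0) for several hours, and keep the least leaky design that is quick enough.

I must also compare uninduced tagged and untagged strains, since even the fusion cannot make a tag harmless. Finally, I will compare titres after induction before and after the diauxic shift.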